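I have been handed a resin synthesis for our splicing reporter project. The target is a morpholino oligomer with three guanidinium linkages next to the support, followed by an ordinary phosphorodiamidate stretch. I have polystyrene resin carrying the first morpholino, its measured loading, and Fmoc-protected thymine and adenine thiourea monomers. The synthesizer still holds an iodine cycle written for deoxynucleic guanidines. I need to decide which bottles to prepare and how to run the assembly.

I should start with the nucleophile. The old cycle couples primary amines using 2,2,6,6-tetramethylpiperidine (TMP) as base, whereas my chain ends in a secondary amine. Once iodine turns the monomer into a carbodiimide, TMP will compete for it, hindered though it is. I would be washing monomer away as TMP adducts. Using less TMP would still leave a competitor present.

I will therefore use N-ethylmorpholine (NEM), a tertiary amine that gives no stable guanidine adduct. I can be generous, since a large excess helps the yield and does not strip Fmoc.

1. I will free the terminal NH, neutralize the resin and swell it in dry dichloromethane. Acetonitrile swells polystyrene poorly, and the old acetonitrile-rich mixture will not dissolve the thymine monomer.
2. I will work in a manual vessel, because the sulfur that precipitates could block the synthesizer tubing.
3. I will add iodine, then NEM, and the thiourea last. My opening guess is 1.2 equivalents of iodine and 10–20 of NEM relative to thiourea. The monomer excess over resin sites needs a pilot.
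4. I will agitate at room temperature and cleave a few beads at 15, 30 and 60 minutes. Each coupling should add the thiourea's mass minus 33.99 Da, allowing for groups lost in cleavage, such as 222.07 Da per Fmoc.
5. I will compare 5, 10 and 20 equivalents of NEM on small resin portions and keep the loading beyond which coupling stops improving.
6. I will wash, deblock, neutralize and repeat until all three linkages are made, then move the resin to the instrument for phosphorodiamidate extension.

The precedent is narrow, covering short guanidinium stretches of thymine and adenine. If the design gains other nucleobases or exceeds four such linkages, I will test it on a little resin first.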